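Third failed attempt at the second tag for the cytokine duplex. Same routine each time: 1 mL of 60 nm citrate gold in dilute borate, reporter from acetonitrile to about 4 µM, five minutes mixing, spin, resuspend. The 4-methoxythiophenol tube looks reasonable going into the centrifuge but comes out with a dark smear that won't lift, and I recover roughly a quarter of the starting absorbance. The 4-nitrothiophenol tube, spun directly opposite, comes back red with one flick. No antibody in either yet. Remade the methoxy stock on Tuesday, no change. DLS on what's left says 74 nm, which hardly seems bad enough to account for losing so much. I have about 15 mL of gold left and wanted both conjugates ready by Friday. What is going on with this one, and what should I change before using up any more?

Most likely methoxythiophenol displaces citrate and leaves a poorly charged surface, so particles stick irreversibly when pelleted. Electron-donating para groups like methoxy preserve less charge than withdrawing ones like nitro. Your DLS only sees the survivors.

Try these on 200 µL portions:

- My first choice is your usual routine with 4-mercaptobenzonitrile. Cyano is strongly withdrawing, and its 2,225 cm⁻¹ band is well clear of nitro.
- If that can't arrive in time, use 1 µM methoxy reporter for five minutes, then 2 to 5 µM thiol-PEG (5 kDa, including carboxyl PEG) for an hour before spinning. Attach antibody using EDC/sulfo-NHS.
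- For passive adsorption, use 0.5 to 1 µM reporter, then add antibody and block with BSA before the first spin.

Spin at about 2,000 g for ten minutes in low-binding tubes, extending if the supernatant stays pink. Scale up whichever recovers around 80% absorbance with adequate Raman signal. If none does, switch to 4-mercaptobenzoic acid, which is charged and easily distinguished from your nitro tag.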